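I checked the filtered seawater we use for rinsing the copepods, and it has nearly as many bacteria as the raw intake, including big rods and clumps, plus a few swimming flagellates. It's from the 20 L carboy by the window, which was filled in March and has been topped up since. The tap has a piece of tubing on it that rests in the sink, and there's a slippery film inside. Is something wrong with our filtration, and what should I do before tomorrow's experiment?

Your filtration is probably fine. The likely problem is the carboy, which has grown its own community since March. Big rods, clumps and slime point to biofilm, and the flagellates are feeding on it. Don't use this water tomorrow.

There are three likely contributors, in this order:

- Bacteria have regrown in storage, helped by light, warmth and topping up. Make small batches, keep them cold and dark, and use them within a day or two.
- The tubing is letting sink organisms in. Throw it away and keep any replacement short and clear of the sink.
- Less likely, the filter is damaged, badly seated or fouled on its outlet side. Replace it and clean the housing. Check the rating too, since GF/F and 1 µm filters pass many bacteria.

For tomorrow, filter fresh seawater through a new sterile 0.2 µm bottle-top filter or capsule into autoclaved bottles, prefiltering if it clogs. Keep it capped and dark, and bring it to the copepods' temperature before use. Use clean wash bottles, sieves and pipettes, since the old ones have been exposed too. Pass the animals through three baths of the new water, and save some of the last bath to check carryover.

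To check the filtration today, compare DAPI slides of water straight from your usual filter outlet, the new batch and a stain-only blank. Expect some tiny, dim cells in both filtrates, since roughly a tenth of coastal bacteria can pass a sound 0.2 µm filter. If the outlet water looks like the new batch, with no big rods, clumps or flagellates, storage was the problem. If you can't get a clean batch in time, use 0.2 µm filtered artificial seawater at matching salinity.

Later, scrub the carboy and dismantled tap, soak them in 10% household bleach for 30 minutes, rinse thoroughly and let them dry, as residual chlorine kills copepods. Replace the carboy if the film persists. Also flag any earlier experiments that used this water, especially those measuring bacteria, respiration or feeding.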